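Dear student,

Until enough time has passed, a delayed response is indistinguishable from none.

The drug illudin S slows DNA copying in damage-sensitive cells, but the effect takes hours to develop, probably because the drug must first be activated. Measure immediately, as you would after ultraviolet light, and those cells seem barely affected.

Diagnostic laboratories meet the same pattern when sorting Campylobacter from cattle by hydrogen sulfide production. Slow producers haven't darkened the indicator strip at the standard three days, and are filed as non-producers, though most show themselves by five. Each test is timed for something faster than its subject.

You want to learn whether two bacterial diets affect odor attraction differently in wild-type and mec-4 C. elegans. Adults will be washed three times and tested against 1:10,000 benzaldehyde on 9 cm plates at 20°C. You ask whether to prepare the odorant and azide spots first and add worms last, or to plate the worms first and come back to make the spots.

Adding worms last assumes that everyone responds promptly. Your equivalent of the slow producer is mec-4, which washing leaves clumped for a quarter of an hour. Its attraction would probably be understated, muddying any comparison of diets between strains.

A test strip can simply be read again, but your gradient changes while the mutants sit together. A later count won't give them back that opportunity, and nor will omitting those still at the origin.

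So put the worms down first and remove excess liquid. Wait 15 minutes for every strain and diet, and see that they have scattered. Then apply 1 µL of odorant and, opposite it, 1 µL of solvent. Azide goes on both five minutes later. Choose one endpoint past two hours, and score only animals immobilized at the two spots.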